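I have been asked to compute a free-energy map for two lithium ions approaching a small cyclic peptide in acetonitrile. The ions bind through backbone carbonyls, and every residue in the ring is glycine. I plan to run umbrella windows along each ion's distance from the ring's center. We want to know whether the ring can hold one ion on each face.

Backbone coordination makes me think of CLC-ec1, where a two-ion minimum comes or goes with the side-chain rotamer of F357. When a coordinating residue has slowly exchanging rotamers that exert different forces, I need to map them separately and weight them before judging stability.

Glycine has no side-chain torsion, though, so this ring has no such rotamers to separate. I will bias the two ion distances as planned, check window overlap and convergence as always, and read the stability of the pair from the ordinary map.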